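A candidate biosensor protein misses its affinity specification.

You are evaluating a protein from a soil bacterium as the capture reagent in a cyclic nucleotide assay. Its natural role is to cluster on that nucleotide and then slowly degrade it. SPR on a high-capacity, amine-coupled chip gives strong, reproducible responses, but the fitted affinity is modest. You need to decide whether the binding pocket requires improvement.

Reduce the immobilised protein in twofold steps until the fitted KD stops falling, and run a verified non-cleavable analogue on every surface. Judge the pocket by that plateau if the analogue agrees and is unaffected by loading. If signal fails first, record an upper bound.

Crowding can let subunits form active enzyme, whose departing products resemble rapid dissociation. Clustering can therefore make a good pocket look tens of times weaker, with no evident gain in grip. Evidence across proteins is lacking, so apply no standard correction. Dilution will not help if monomers or permanent dimers are active.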